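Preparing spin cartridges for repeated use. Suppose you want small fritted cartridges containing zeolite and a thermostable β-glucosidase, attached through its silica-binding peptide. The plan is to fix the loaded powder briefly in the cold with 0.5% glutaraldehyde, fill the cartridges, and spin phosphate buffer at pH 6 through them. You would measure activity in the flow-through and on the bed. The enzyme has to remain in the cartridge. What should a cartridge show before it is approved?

Approving a cartridge on a blank flow-through would pass a bed from which about half the enzyme can still be removed. The peptide holds in pH 6 phosphate unaided, so even an unfixed bed passes. Brief, cold exposure to 0.5% glutaraldehyde leaves that much insufficiently crosslinked, whereas 10% stops detectable elution.

Remedy: Treat the powder before filling. For every 5 mg of zeolite, load about 20 µg of enzyme and wash with 50 mM phosphate, pH 6. Add 60 µL of buffer and 40 µL of 25% glutaraldehyde, giving 10% (v/v). Rotate for 1.5 hours at 4 °C and wash three times with 500 µL of buffer. Expect clumps when you transfer it.

Check: Set aside one treated cartridge and one made without glutaraldehyde. Soak each bed for five minutes at room temperature in 100 µL of 1 M betaine, pH 6, which releases the peptide, then spin. Do three rounds and assay both eluates and beds. Approve the lot when the untreated cartridge gives up its enzyme and the treated one keeps its activity with none detectable in the eluate.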